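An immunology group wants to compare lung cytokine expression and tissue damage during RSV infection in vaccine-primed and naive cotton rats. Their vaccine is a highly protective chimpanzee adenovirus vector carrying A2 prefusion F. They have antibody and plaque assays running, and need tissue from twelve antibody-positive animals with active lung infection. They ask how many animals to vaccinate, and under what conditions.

Usable tissue requires two events, so N = 12 / [P(seroconversion) × P(lung infection given seroconversion)]. Matched challenge holds the second probability near zero, and tenfold more virus mostly adds background alveolitis. Lowering the vaccine dose alone mainly shrinks the first. Both become appreciable when borderline immunity meets the other subgroup. Therefore, give 10⁵ pfu of RSV B Wash 18537 after a dose seroconverting roughly three quarters of animals. The Ad26 window, 2×10⁵ to 6×10⁵ particles, may not carry over, so estimate both probabilities in a pilot with this vector.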